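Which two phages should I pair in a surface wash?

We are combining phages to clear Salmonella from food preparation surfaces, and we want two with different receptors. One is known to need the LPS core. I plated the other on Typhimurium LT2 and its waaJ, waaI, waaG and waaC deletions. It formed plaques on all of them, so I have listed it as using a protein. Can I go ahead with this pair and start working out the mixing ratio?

**Best answer**

Wait before pairing them, because both might need the core. Each of your deletions also removes O-antigen, which is attached near the core's outer end. Losing that coat uncovers outer membrane proteins, and a phage may enter through one that it cannot reach in wild type. Your whole panel could therefore plaque even if infection of smooth cells strictly required a core sugar.

You need a core mutant that keeps its O-antigen.

1. Delete waaB, which adds the branch galactose Gal II, and make a complemented strain. This is the test that matters most.
2. Check on a silver-stained gel that the mutant's O-antigen ladder resembles wild type. A thin coat could reopen the protein route.
3. Add ΔwaaL as a rough control with a complete core, and keep ΔwaaG as your truncation.
4. Calculate efficiency of plating as mutant titre divided by reference titre. Compare the smooth strains and ΔwaaL with wild type, and ΔwaaG with ΔwaaL.
5. Measure adsorption on every strain, even those that plaque. Start at 0.01 phage per cell for 20 minutes, adjusting from a wild-type time course. Pellet the cells and calculate 1 − (supernatant titre / cell-free control titre).
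6. Preincubate the phage with purified LPS. If it binds Gal II, wild-type and complemented LPS should block adsorption, while ΔwaaB LPS should not.
7. Delete candidate protein receptors in both smooth and rough backgrounds.

If ΔwaaB resists and complementation restores infection, both phages depend on the core, and you should reconsider the pair. If it stays sensitive, you have shown only that Gal II is dispensable. Poor adsorption with normal plaquing on ΔwaaG suggests that the core aids attachment to rough cells without being essential there.

This switch of routes is documented for just one phage and host, so let these strains tell you whether yours does it.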